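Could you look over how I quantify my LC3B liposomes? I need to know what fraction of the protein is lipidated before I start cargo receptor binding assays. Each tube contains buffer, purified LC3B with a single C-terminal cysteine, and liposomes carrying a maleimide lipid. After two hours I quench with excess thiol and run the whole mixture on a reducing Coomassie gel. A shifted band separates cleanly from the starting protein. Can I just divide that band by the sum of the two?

Yes, that ratio is appropriate. Band shifts become ambiguous in enzymatic lipidation, where ATG7 and ATP create a soluble AMPylated form of LC3B that can run with the lipidated protein. There you would spin down the liposomes, measure both fractions and include a reaction without ATG3. Your coupling is chemical, and your tubes contain no ATG7 or ATP, so that intermediate cannot form.

I would proceed as you propose:

1. Keep quenching before you add sample buffer, so that coupling stops at a defined time.
2. Run the complete mixture next to untreated LC3B and LC3B incubated with maleimide-free liposomes. These lanes mark the starting protein and confirm that the shift needs the reactive lipid.
3. Load a short dilution series to find the linear staining range, and subtract local background from each band.
4. Report **100 × shifted band / (shifted band + unshifted band)**.

Repeat the measurement for every preparation, since maleimides hydrolyse in water and coupling efficiency can fall as the liposomes age.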